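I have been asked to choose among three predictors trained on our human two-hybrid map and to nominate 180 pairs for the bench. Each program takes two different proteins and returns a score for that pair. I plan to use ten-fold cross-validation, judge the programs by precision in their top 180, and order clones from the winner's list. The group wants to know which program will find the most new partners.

Before I trust a top list, I should ask what can get into it. On a human two-hybrid map, a predictor can reach the top of a comparison with a list made almost wholly of proteins paired with themselves. Many of those confirm on retesting, so the bench does not expose the lack of partners.

That requires a model that scores self-pairs, though, and all three of mine score only two different proteins. Every hit in every list is therefore a partner hit. There is nothing to mask, and ordinary top-list precision measures what the group cares about.

First, I will divide the interactions between different proteins into ten folds and give all three programs the same splits. In each round, I will train on nine folds and remove those training pairs from the candidates.

Second, I will rank the remaining candidates in one list per program. Precision is the number of held-out positives in the top 180, divided by 180. I will also compute the area under the precision-recall curve and look at how both measures vary across folds.

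Third, I will check whether the lists crowd around hubs or a few families. For comparison, I will score each pair by multiplying its two proteins' numbers of training interactions, which shows how far popularity alone gets me.

Fourth, I will retrain the best program on the whole map and take its 180 highest-scoring pairs that are not already known. Known positive pairs and random reference pairs will go into the same assay run.

Finally, I will report positives/(positives + negatives), with the counts and a confidence interval. Failed tests and autoactivators will be listed separately.

The comparison can go ahead as planned, and I will order the clones from the winner's single ranking.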